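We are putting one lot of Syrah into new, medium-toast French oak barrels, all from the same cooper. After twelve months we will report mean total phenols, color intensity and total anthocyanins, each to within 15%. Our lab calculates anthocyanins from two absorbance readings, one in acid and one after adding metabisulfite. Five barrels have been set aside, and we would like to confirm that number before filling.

Give anthocyanins their own between-barrel coefficient of variation (CV), provisionally 30–50%, against about 3% for phenols and color. Your result is acid color minus scaled sulfite-resistant color. Polymerization shrinks this remainder, magnifying variation in either reading.

The 95% half-width is d = t × CV/√n, with n − 1 degrees of freedom, so n = (t × CV/d)². At 40%, ±15% takes 30 barrels.

Before buying more, pilot HPLC or the pH-differential assay alongside yours on year-old barrels. Limited evidence suggests CVs of 3–10%, for unknown reasons, which would make five enough.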